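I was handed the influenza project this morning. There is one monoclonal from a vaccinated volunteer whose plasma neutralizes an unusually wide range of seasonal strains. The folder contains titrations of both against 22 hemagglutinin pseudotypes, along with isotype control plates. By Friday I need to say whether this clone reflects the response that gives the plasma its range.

I must check where the curves top out before counting anything. A clone stalling at 35% inhibition has no IC50, yet could share the plasma's target. If several stall around half or lower, I'll score all strains at absolute IC20, using m × [20/(T − 20)]^(1/h) with fitted midpoint m, plateau T and slope h. Only repeatable, dose-dependent crossings within my dilution range count. I can't assume 20% works for influenza, so the isotype plates must stay beneath it. Then I'll look for matching positives and a strong inverse rank correlation with plasma ID50.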